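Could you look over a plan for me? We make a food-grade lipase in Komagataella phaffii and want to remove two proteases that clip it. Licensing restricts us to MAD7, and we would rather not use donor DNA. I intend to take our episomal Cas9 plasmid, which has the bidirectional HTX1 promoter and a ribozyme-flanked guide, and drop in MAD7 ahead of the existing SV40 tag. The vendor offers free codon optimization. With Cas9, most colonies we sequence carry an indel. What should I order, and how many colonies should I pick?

Change the tag before you order. The SV40 nuclear localization signal (NLS) serves Cas9 well, but it usually leaves MAD7 nearly inactive in this yeast. The NLS from the host's Set7 protein generally works far better, provided it is paired with a suitable coding sequence.

1. Order full-length MAD7 without its stop codon, followed in frame by the Set7 NLS and a stop. Remove SV40, because the effect of stacking signals is unknown.
2. Decline the free optimization. Copy, base for base, a human-optimized gene already validated with Set7. Different human versions can edit anywhere from about a fifth of colonies to most of them. If you cannot get that sequence, compare several versions or use the developer's E. coli-optimized gene. Genes optimized for K. phaffii can fail entirely with Set7.
3. Keep HTX1 and the ribozymes, and use the MAD7 scaffold that the developer designates for E. coli. This choice matters much less than the first two.
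4. Pilot against GUT1 alongside an empty vector. Count transformants, score 40–70 random colonies for poor growth on glycerol, and sequence several. If few are edited, revisit the NLS and coding sequence as well as the guide. If transformants are scarce, suspect toxicity, although its cause is unproven.
5. Try several guides for each protease, since a difficult gene may defeat most of them. Measure the edited fraction p at each locus.
6. Pick n colonies so that 1 − (1 − p)^n, the chance of at least one mutant, is acceptable. At p = 0.3, nine colonies give better than 95%.

The evidence for this design comes mainly from one locus in one vector system, so let your pilot decide, and expect the proteases to edit less readily than GUT1. If your licensing changes, Cas9 is the more dependable choice.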